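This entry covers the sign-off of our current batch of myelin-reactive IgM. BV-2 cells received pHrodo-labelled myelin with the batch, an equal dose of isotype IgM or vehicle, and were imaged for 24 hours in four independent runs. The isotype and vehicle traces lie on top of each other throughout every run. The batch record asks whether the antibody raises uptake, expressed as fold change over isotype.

1. Look at the two control traces first. Fold change over isotype misleads when the control IgM pulls uptake below vehicle, because an inactive antibody then looks stimulatory. Here the traces coincide, so the requested calculation is sound.
2. Subtract background and calculate each well's area under the 24-hour curve. Use the whole recording, because BV-2 groups can take over ten hours to separate.
3. Average replicate wells and divide batch by isotype within each run. This keeps daily differences in cells and labelling out of the comparison.
4. Calculate the mean and 95% confidence interval of the four log ratios, then back-transform. Runs are the independent units, so individual wells do not add to the sample size.
5. Record increased uptake if the interval lies above 1. No correction or additional control antibody is needed, since dividing by vehicle gives essentially the same answer.
6. File the batch-to-vehicle and isotype-to-vehicle ratios with the record, so that whoever signs it can see that the baselines agreed.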